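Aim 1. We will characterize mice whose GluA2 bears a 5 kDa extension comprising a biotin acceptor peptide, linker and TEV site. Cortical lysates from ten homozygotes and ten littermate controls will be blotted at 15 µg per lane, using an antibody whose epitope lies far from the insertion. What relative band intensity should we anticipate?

Review: This aim treats an engineered protein and its natural counterpart as equally visible. Wherever that goes untested, a difference in visibility can be mistaken for one in quantity, and a distant epitope doesn't test it.

Anticipate a possibly weaker knock-in signal. For reasons still unknown, this extension can smear the GluA2 band and make normal expression appear significantly reduced. The authors might wrongly describe their mice as receptor-deficient.

They should add a cleavage comparison. Each lysate from both genotypes, prepared without SDS, heat or cysteine-alkylating inhibitors, should be split for identical incubations with and without TEV. Digestion must leave one tag-free band near the wild-type position. After denaturing and running everything together, they should report both knock-in to wild-type ratios, with confidence intervals across animals, and take the cleaved ratio as the measure of expression.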